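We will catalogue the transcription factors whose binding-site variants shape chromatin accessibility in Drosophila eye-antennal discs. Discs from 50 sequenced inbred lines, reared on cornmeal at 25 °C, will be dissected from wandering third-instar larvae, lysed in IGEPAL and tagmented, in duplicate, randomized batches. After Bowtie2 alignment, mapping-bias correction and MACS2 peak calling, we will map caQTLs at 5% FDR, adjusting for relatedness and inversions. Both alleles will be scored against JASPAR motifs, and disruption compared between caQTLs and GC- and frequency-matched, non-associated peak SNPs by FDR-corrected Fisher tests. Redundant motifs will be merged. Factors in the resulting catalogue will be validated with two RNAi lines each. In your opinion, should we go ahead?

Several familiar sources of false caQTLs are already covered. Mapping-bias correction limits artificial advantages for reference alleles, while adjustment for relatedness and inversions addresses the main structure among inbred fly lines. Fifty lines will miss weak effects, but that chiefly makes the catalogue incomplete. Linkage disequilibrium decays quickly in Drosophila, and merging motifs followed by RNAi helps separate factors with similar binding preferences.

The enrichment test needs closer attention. In which peaks could a given factor's motif actually matter? The disc mixes antennal cells, eye progenitors, photoreceptors and other types. A factor confined to one of them acts only in regions open there. Pooling all peaks buries its few caQTLs among unrelated ones, while inert matches elsewhere are disrupted equally in caQTLs and controls. Its enrichment shrinks, and GC or frequency matching cannot restore it. The catalogue therefore risks listing only broadly active factors, and RNAi cannot recover candidates never nominated.

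The project should go ahead with one addition. Define each cell type's accessible regions from single-cell ATAC data of third-instar discs, which need not come from these lines. Alongside the pooled test, repeat the Fisher tests within each set, correcting across all motifs and sets. Draw both caQTLs and controls from that set, so its ordinary motif content is not mistaken for a genetic effect.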